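Dear student,

It is easy to misread a drug-treated Leishmania parasite that excludes a death stain as one that will grow again. After some treatments, most such cultures fail to recover, and nobody knows why lines differ. The stain certifies a membrane, whereas division demands much more. Any test of a prerequisite can flatter the outcome.

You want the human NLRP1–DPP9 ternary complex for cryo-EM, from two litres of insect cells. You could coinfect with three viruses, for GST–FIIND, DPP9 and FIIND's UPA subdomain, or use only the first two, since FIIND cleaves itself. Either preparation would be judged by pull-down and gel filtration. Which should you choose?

Both your tests ask only whether proteins associate, so both can pass with assembly unfinished. Coelution is your stain, and a free UPA entering DPP9's active site is your regrowth. You could spend microscope time on a sample with hardly any ternary complex.

Choose three viruses. Cleaved FIIND holds together and can yield too little UPA, while its weak binary complex still passes your tests. Fuse SUMO directly to residue 1213, so that cellular proteases expose UPA's native N-terminus. Since experience varies among labs, make a small two-virus control and weigh both by SEC–MALS. Look for a leading 250–265 kDa species, against 190–200 kDa for DPP9 dimer that has lost its partner.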